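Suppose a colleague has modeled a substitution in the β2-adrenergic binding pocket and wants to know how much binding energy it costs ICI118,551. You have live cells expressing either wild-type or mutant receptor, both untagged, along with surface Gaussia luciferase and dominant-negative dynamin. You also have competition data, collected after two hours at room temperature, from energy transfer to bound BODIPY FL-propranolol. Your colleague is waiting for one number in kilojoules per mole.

That number comes from a ratio of affinities, so any distortion in either curve can masquerade as chemistry in the pocket. And you should expect distortion here. At room temperature, small amounts of ICI118,551 push the β2 signal above the tracer-only level before displacement brings it down. A sigmoid fitted through that hump has an unreliable midpoint.

Why doesn't the dynamin construct protect you? It blocks the way into the cell while leaving the way out open, and more surface receptor means more signal. That explanation remains untested. The practical remedy, however, is clear: do the incubation on ice, and the normal curve returns. Nor can you assume that the error cancels, since your mutant may respond differently.

So collect the data again. Transfect receptor, luciferase and dynamin at roughly 20:1:5. Add 300 nM tracer and the competitor series in HEPES-buffered saline, with control wells for no tracer, tracer alone and saturating competitor. Give both receptors 2 hours on ice, and run a warm plate alongside to learn how the mutant behaves. Add 5 µM native coelenterazine, skip any wash, and read the 530/480 ratio before the cells have time to warm.

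Next, subtract the no-tracer ratio and scale to tracer alone. Look at the low doses. Are they reproducibly above 100%? You may neither erase them nor pin the plateau to hide them. A rise that survives chilling calls for an optical interference check in cells without transfected receptor.

When both curves fall monotonically, fit each to one site. Cold slows binding, so make sure that waiting longer gives the same IC50. Measure each receptor's own tracer Kd on ice and calculate Ki = IC50/(1 + [tracer]/Kd).

Only now take ΔΔG = RT ln(mutant Ki/wild-type Ki), with R = 0.008314 kJ/(mol·K) and T near 273 K. Tell your colleague the temperature, because the answer may differ in warm cells.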